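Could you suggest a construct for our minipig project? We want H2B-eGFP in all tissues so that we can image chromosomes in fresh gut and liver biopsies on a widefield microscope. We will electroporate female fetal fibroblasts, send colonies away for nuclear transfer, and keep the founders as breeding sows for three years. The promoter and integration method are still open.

Start from the fact that your label includes a protein with a job of its own, and every cell must live with it for years. Oversupplying such a protein can disturb the process it belongs to, sometimes too slowly for a culture dish to reveal. Yours is a histone, so picking the strongest promoter and the brightest colony could give you beautiful piglets and no sows.

That is the known hazard of CAG-H2B-eGFP in pigs. Cells and newborns can appear normal, but hind limb lameness, tremor and ataxia follow at three to five months, with axonal degeneration. Too much fusion protein is the probable cause, and no safe threshold is known.

I would let the beta-actin gene drive it. This gives animals that stay well and breed, and about half the brightness, which is ample for routine fluorescence microscopy, though you should check it against the background in fresh gut and liver. Target the ACTB 3′ untranslated region with Cas9, sparing the coding sequence, stop codon and native polyadenylation signal. Use a circular donor with an IRES and porcine H2B-eGFP between arms of about 1 kb. Leave out any promoter, extra polyadenylation signal, drug marker or intact guide target.

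Sort at about day four, expecting roughly 2% positives, and grow single-cell colonies. With primers outside the arms, confirm both junctions and a remaining wild-type allele. Send heterozygous colonies with even nuclear signal, without favouring the brightest. Then breed to wild types, and follow gait in both generations well beyond five months before enlarging the herd.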